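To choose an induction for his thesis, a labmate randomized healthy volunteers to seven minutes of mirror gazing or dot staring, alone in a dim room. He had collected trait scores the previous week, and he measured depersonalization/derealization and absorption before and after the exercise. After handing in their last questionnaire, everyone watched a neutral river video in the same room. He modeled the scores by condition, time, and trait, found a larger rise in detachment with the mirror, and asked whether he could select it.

He can, and his analysis is suitable as it stands. A nature video causes trouble when it serves as the supposedly inactive comparison. Watching passively, alone and in low light, can make average and high dissociators feel detached, which narrows the gap between control and induction. In that design, reading a factual article appears to be the better comparison.

Here the river video came after the final measurement. It was not a comparison arm, and it could not have altered ratings already handed in. His question is which of two deliberate inductions produces more detachment, and randomizing people between them answers that directly. He has no need to add a reading group or adjust for the video.

He should keep the condition × time × trait model, account for repeated ratings from each person, and analyze the two scales separately. He can then report the difference in change with its confidence interval, note any dependence on trait scores, and proceed with mirror gazing as the stronger procedure in his sample.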